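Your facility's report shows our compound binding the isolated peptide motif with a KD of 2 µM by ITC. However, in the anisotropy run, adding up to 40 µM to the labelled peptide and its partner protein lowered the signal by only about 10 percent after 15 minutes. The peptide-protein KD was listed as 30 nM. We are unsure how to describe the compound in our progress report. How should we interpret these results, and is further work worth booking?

The two results are compatible, and the likeliest explanation is that the protein outcompetes your compound, since it binds the peptide about 70 times more tightly. For your report, I suggest: "The compound binds the isolated motif (KD 2 µM by ITC) but reduced the anisotropy of the preformed complex by only about 10 percent at up to 40 µM after 15 minutes. Inhibition of the interaction has not yet been established."

At 40 µM, simple competition would shift the apparent peptide-protein KD to roughly 630 nM. With protein in the low micromolar range, that would displace little peptide. With protein near 30 nM, it should displace most of it, so check the concentration used.

If the protein was already low, the complex may dissociate too slowly for a 15-minute reading. Alternatively, the label may disturb compound binding, or the compound may bind without blocking the protein.

One further anisotropy run is worth booking, with compound added first, since it may prevent binding yet struggle to displace a tight complex. Preincubate about 5 nM labelled peptide with 0, 20 or 40 µM compound, then titrate protein to saturation, keeping peptide, compound and solvent constant. Compare the apparent KD values. Read at 15, 60 and 180 minutes, since order cannot matter at equilibrium. Include unlabelled peptide as a positive control, plus compound and labelled peptide without protein, since that complex could itself raise anisotropy or quench the dye.

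A reproducible, dose-dependent rise in apparent KD would justify calling it an inhibitor of peptide binding, though it would not show disruption of existing complexes. If there is no shift, competition ITC with unlabelled peptide would show whether the label is responsible.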